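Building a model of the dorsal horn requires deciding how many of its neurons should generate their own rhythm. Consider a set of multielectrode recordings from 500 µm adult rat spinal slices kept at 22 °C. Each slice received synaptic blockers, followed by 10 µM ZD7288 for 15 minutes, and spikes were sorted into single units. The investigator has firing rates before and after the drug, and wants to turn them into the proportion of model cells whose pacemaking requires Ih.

Fifteen minutes is very brief for tissue this thick and cool. ZD7288 can need 70–90 minutes to block Ih almost completely here, probably in part because it penetrates slowly. Dependent cells may fire through partial block, so these recordings would likely give the model too few Ih pacemakers.

The proportion should come from new recordings. After 10 minutes of baseline and 30 of synaptic blockade, add ZD7288 for 90 minutes with the blockers still present. Divide each unit's rate in the last five minutes by its rate in the five minutes preceding ZD7288. Count ratios of 0.2 or less as inhibited, tallying regular and irregular units separately. Equally long vehicle recordings reveal rundown.

Because this timing rests on little evidence, check it where possible by voltage-clamping cells at matching depth, temperature and flow. Plot 1 − I(t)/I(baseline) for Ih and adopt the time at which it flattens near one. Even then, the modeled proportion remains provisional, since prolonged ZD7288 can affect other channels and transmitter release.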